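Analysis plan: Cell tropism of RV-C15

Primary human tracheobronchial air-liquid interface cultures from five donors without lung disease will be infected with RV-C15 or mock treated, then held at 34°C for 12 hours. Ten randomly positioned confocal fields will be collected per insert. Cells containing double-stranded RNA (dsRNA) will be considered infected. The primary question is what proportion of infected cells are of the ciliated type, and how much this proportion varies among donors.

Lineage will be defined by nuclear FOXJ1, with cilia recorded as a separate feature. In this culture system, RV-C15 dsRNA lies predominantly in FOXJ1-positive cells, of which only some have an apical tuft of acetylated α-tubulin. A tuft-based definition would therefore understate the primary outcome. Because the pattern derives from imaging without enumeration, and results vary across laboratories, step 5 checks it in our material.

1. Infected and mock inserts will receive 4% paraformaldehyde (15 minutes), 25 mM ammonium chloride (10 minutes), 0.2% Triton-X (15 minutes) and 10% serum (10 minutes), in that order.
2. Anti-dsRNA J2 (IgG2a, 1:1000) and anti-FOXJ1 2A5 (IgG1, 1:200) will be applied overnight at 4°C, followed by isotype-specific secondaries (1:200, 2 hours). A647-conjugated anti-acetylated α-tubulin 6-11B-1 (1:50) will be the last antibody, followed by Hoechst.
3. Stacks will be acquired at 1 µm intervals, and signals will be attributed to individual cells in orthogonal views. Mocks will set the dsRNA background and show normal tuft appearance.
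4. Each infected cell will receive two independent scores, one for FOXJ1 and one for an apical tuft. Dispersed tubulin will not count as a tuft.
5. The scores will be tabulated against each other for each donor. We expect an untufted, FOXJ1-positive group, whose size measures what tuft scoring misses. A large tufted, FOXJ1-negative group will trigger restaining with another lineage marker.
6. Absent tufts will not be interpreted as viral damage on their own. They could reflect redistribution of tubulin after infection or immature cells that never formed cilia, and the lineage call is the same under both explanations.

The primary outcome will be the number of FOXJ1-positive infected cells divided by all infected cells, reported for each donor with the mean and range. The tufted proportion of infected cells will be reported next to it as a secondary outcome.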